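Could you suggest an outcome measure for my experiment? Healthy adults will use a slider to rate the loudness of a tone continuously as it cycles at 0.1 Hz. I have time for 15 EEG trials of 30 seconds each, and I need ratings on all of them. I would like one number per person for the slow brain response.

Use the fundamental alone, after removing transients that could contaminate it. Rating adds weak harmonics, so the customary sum could exaggerate the slow response.

Smooth each trial, s0, with a 0.5-second moving mean to make s1. Apply a 2-second median and then a Gaussian (1-second full width at half maximum) to s1, making s2. Fourier transform s0 − s1 + s2.

Your number is trial-averaged log power at 0.1 Hz minus the mean of its two neighboring bins, around Cz. State that rating was uncontrolled, and claim a slow response only if the group reliably exceeds zero.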